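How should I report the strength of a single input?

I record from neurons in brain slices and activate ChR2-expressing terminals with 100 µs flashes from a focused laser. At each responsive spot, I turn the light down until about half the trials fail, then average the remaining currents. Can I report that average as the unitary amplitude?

Best answer: Not yet. Light-evoked release need not be all-or-none. Near threshold, successes can be late, jittery and miniature-sized, around 40% of the unitary amplitude, so excluding failures does not rescue your average.

At every terminal, increase pulse energy stepwise, collecting 80–100 trials per level. Measure at the lowest energy where success amplitude and failure rate have plateaued and timing is tight. Isolate the fiber with a small spot, checking that responses disappear when you move it about one diameter. Results differ between labs, so let your own curves show whether this applies.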